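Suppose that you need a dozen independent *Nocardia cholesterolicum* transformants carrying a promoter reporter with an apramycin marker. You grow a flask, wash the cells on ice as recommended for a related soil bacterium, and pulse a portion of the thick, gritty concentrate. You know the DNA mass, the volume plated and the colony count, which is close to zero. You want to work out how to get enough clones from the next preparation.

Begin with what a colony requires. A cell must contact plasmid, become permeable, survive and be plated. Thus N = E × m × f, where N is colonies, m is micrograms of DNA, f is the fraction plated and E is the efficiency of the preparation.

Tuning the pulse addresses permeability and survival, but assumes that DNA can reach the cells. In a gritty suspension, many are probably enclosed by their neighbors. Because ice-cold washing can produce such clumps in this species, the first way to raise E is to wash at a temperature that keeps cells apart. That leads to this procedure.

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80. Grow at 30 °C and 200 rpm to an OD600 near 1.2.
2. Pellet the un-iced culture for 10 minutes at 2,400 × g and 15 °C.
3. Use room-temperature liquids for all four washes, three of deionized water and then one of 10% glycerol, with the same spin speed and duration. About 50 mL each is reasonable. Check that every pellet disperses.
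4. Suspend the cells in 0.75 mL of 10% glycerol, move them to ice and proceed at once, since freezing has not been validated.
5. Combine 40 µL with 5–6 µg of plasmid, and deliver 1.25 kV at 25 µF and 100 Ω across a 1 mm gap.
6. Add 400 µL of brain heart infusion, allow two hours at 30 °C, and grow on 50 µg/mL apramycin for three to five days.
7. Require an empty no-DNA plate, and confirm clones by PCR, repeating negatives.

This reasoning does not prove the mechanism or predict the size of the gain. It rests on one strain, and the settings are merely workable. To check it, wash halves of several cultures at the two temperatures, equalize density and final chilling, and compare microscopic clumping and E = N / (m × f).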